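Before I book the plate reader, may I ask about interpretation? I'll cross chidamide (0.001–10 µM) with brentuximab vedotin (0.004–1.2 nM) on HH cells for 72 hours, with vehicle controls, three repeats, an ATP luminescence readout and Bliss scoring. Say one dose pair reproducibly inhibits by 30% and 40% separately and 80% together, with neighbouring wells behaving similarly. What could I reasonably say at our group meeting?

Let me start with what independence predicts. The single agents leave 70% and 60% of the vehicle signal, so together they should leave 0.7 × 0.6 = 42%, which is 58% inhibition. You would be seeing 80%, an excess of 22 percentage points, with about half as much signal remaining as expected.

Could that be a lucky well? Searching a whole matrix will turn up the odd high score, but yours repeats and its neighbours agree. Both single-agent effects are also in the middle of the range, where they are measured well and leave room to detect an excess.

I also wonder about the readout, since an HDAC inhibitor or a microtubule-disrupting payload could change ATP per cell. But if each drug does that independently, the change is already in its single-agent value and multiplies through the Bliss calculation. To produce this excess, the combination would still have to do something beyond the separate effects. ATP just won't tell you how much is cell death and how much is slowed growth or metabolism, so I would call the endpoint viability.

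Show the full matrix with the variation between repeats, and you can reasonably say: "Chidamide and brentuximab vedotin act synergistically by the Bliss criterion in HH cells over this dose region, reducing ATP-based viability at 72 hours by 80% at the highlighted pair, against 58% expected."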